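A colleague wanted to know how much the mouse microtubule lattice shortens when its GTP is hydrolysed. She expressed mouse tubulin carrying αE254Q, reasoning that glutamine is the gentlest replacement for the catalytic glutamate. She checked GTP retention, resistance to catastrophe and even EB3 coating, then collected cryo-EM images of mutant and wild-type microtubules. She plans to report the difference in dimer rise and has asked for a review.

Her checks do not establish a faithful cap mimic. Human αE254Q passes them all, yet grows and nucleates too fast, curves, and shows only half the expansion of the best mimic. Her difference could therefore be much too small. She should mix about 20% αE254Q with 80% αE254N, then adjust the ratio until plus ends grow as fast as matching mouse wild type, because that recipe comes from human α1B/βIII. After confirming that nucleation, stiffness and protofilament number also resemble wild type, she should measure the rise on undecorated mixed microtubules.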